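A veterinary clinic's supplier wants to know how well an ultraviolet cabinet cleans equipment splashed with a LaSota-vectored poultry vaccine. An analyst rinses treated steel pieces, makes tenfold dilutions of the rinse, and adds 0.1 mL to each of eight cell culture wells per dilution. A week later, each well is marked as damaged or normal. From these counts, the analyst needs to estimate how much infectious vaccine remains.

A well enters the count only if it becomes infected and that infection is noticed. Along the dilution series, the positive fraction falls from one to zero. Summing the area under this curve locates the endpoint:

log10(TCID50/mL) = x + d(S − 0.5) − log10(V).

The last wholly positive dilution is 10^−x, d is the log10 step, V is the inoculum in milliliters, and S adds the positive fractions from that dilution onward, including it.

Overlooking m wells with n replicates therefore lowers the result by dm/n. Here, eight overlooked wells hide 90% of the surviving vaccine. Extra replicates cannot remove this bias, so infection must be made conspicuous.

It follows that convenient cells will not necessarily do. HEK293 may display only lone rounded cells, and DF-1 no change. Use adherent Vero in serum-free VP-SFM with glutamine and 1 µg/mL TPCK-trypsin, scoring aggregates and monolayer disruption against trypsin-matched mocks on days 4 and 7.

Support for this choice is modest, and visibility varies with medium and construct. Compare conditions in triplicate using the untreated vaccine itself, since a GFP substitute can conceal the problem.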